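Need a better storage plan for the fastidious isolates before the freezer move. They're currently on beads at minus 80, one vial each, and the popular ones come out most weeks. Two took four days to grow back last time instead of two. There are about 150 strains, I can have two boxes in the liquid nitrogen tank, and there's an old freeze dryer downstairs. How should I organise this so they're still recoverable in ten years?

Give every strain a master stock that stays untouched and a separate working stock. The slow recovery probably reflects repeated warming, so rescue those two first, then the other popular strains.

Grow each from the earliest stock with minimal subculturing, and check purity and identity. Suspend fresh growth heavily in a suitable broth with 15 to 20 per cent glycerol. Make one master for nitrogen, a reserve for a different minus 80 freezer, and one working bead vial, or several for the favourites. Test recovery from each batch before the move, and keep the originals.

Two 81 or 100 place boxes will hold one master per strain, preferably in vapour phase, in vials rated for it. Take working beads out in a prechilled block, and replace working vials from the reserve. Move everything on dry ice, with the destination freezer already cold.

I'd skip the freeze dryer, as fastidious organisms survive drying unevenly and an old machine needs validating. It's mainly useful for shipping or storage without power. Irreplaceable strains are better deposited with a culture collection.

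Record each vial's position and date, with the medium, atmosphere and usual recovery time. Revive a few of the fussiest reserves yearly, and rebank any that come back slowly or sparsely.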